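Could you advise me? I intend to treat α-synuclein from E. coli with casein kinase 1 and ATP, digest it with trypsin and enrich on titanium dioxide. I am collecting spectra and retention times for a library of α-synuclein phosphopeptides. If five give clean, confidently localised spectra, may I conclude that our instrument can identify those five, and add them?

You may. Your design has no untreated comparison, which matters whenever a finding is blamed on a treatment, since it could have turned up anyway. Bacterial α-synuclein can yield phosphosites intermittently with ATP alone, for reasons that remain unsettled. Not every laboratory sees this, so anyone naming kinase targets should check for a reproducible rise over replicated, identically handled kinase-free reactions.

But your claim concerns only what the instrument can identify. A peptide phosphorylated at a given residue has the same mass, fragments and retention time whichever enzyme put the phosphate there. Some of your five might well be background, and they would be equally good library entries. Apply your normal identification and localisation thresholds, record the spectra and retention times, and add all five.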